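How can a degradation tag kill yeast before anyone activates it? When the cells depend on an already weakened Dbf2 kinase, the attachment probably lowers activity below what survival requires. I take from this that a tag can decide the outcome whenever a function is near its threshold.

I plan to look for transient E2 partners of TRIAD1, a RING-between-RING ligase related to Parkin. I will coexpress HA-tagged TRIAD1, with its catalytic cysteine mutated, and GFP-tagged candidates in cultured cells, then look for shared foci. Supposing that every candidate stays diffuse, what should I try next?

I would again be judging a marginal function through one set of attachments. Brief binding replaces weak kinase activity, and visibility replaces survival, so I could reject real partners. Unlike the yeast, though, I need tags that push the function upward.

Parkin shows which ones do. Its inactive C431A mutant lacks ubiquitination feedback and recruits poorly with GFP or HA, yet accumulates on depolarized mitochondria with GST or Ash. Self-association probably makes the most of scarce phospho-ubiquitin, and it can also trap E2s. I will fuse my ligase to oligomeric Ash and each E2 to tetrameric Azami-Green, retaining the E2's catalytic cysteine. Azami-Green alone and binding-defective UBE2L3 F63R should give no foci. Since TRIAD1 binds E2 even while autoinhibited, I will read foci only as binding.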